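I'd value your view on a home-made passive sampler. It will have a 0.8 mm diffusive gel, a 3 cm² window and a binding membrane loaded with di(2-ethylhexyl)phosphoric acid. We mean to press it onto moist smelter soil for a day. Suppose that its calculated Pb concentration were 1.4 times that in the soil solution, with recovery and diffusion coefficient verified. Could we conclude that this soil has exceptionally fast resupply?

Reply: Think about what leaves the membrane as metal enters it. An exchanger must return an equivalent charge, and if the returned ion can dislodge the analyte from nearby solids, the device helps to generate its own signal.

Your extractant returns protons, and the soil holds a store of acid-sensitive Pb. I would expect any error to be upward, so you could be describing a small acid leach as the soil's ordinary behaviour. A simple sink can at best see the solution concentration fully maintained, giving a ratio of 1. With measurement errors excluded, 1.4 would point to mobilisation.

The commercial resin TK100 contains the same extractant. In DGT samplers it yields soil Pb values some three to ten times those from Chelex, most strikingly where buffering is weak, and proton release is the probable reason. Your membrane may differ in degree, so it needs its own comparison.

Deploy Chelex DGT beside it, matching moisture, temperature and time, and use the Chelex ratio to describe native resupply. To test the explanation, measure the soil's acid buffering and compare pH at the membrane sampler's face with bulk pH. The face should be more acidic if protons are responsible. Until then, quote your value only as an upper limit.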